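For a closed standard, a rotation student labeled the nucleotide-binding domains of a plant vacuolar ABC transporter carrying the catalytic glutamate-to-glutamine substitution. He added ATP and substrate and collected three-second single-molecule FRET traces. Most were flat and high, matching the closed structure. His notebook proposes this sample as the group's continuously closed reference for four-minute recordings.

Flat traces arise whenever recordings end before molecules reopen, even in cycling protein. Like structures, they show abundance without establishing persistence. This substitution can hold a transporter shut for many minutes or add nothing, and vanadate can also fail. He should measure closed fractions and dwells in long, dim recordings of the mutant and of wild type with and without 1 mM orthovanadate, keeping Mg-ATP and substrate present. After correcting for irreversible bleaching with 1/τ_closed = 1/τ_observed − k_bleach, he should accept only a trap that clearly outlasts untreated wild type and usually spans four minutes.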